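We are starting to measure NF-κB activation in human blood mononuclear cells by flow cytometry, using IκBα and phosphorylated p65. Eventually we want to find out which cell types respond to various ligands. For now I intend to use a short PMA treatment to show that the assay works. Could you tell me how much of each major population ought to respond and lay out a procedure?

A quick prediction would leave many T cells unresponsive for lack of ionomycin, and it might count on monocytes responding strongly. Both guesses would mislead you. With 50 nM PMA for 30 minutes, expect essentially all T and B cells to activate NF-κB, with no robust monocyte shift. Ionomycin matters for cytokine production, but protein kinase C can activate IκB kinase without it.

1. Divide each donor's cells among vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS. You need both stimuli because LPS activates monocytes while leaving T and B cells unchanged.
2. Hold the tubes in a 37°C water bath for 30 minutes.
3. End stimulation with ten volumes of fixative, and keep them at 37°C for another 10 minutes.
4. Permeabilize on ice for 30 minutes using a methanol-based buffer.
5. Block, then stain for IκBα, phospho-p65 (S529 or S536), CD3, CD20 and HLA-DR. Treat HLA-DR-positive cells lacking CD3 and CD20 as approximate monocytes. Test any CD14 or CD19 clone under these conditions before using it.
6. Compare every lineage with its vehicle counterpart. IκBα should move left and phospho-p65 right. Measure those distances in a pilot, since overlapping histograms can still represent a response by every cell.
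7. Troubleshoot reagent, temperature and fixation if PMA leaves a substantial group of T cells unmoved. Accept flat monocytes provided LPS shifts them.

When you move on to ligands, consider priming before calling a lineage negative. For example, T cells and monocytes respond poorly to ADP-heptose until given 1,000 U/mL IFN-γ for 16 hours. Include a priming-only tube, and verify monocyte responses through secreted cytokines, as IFN-γ alone raises their CD69.

The evidence covers few donors, overnight-cultured cells and a single control dose and time, so confirm the pattern if you use fresh cells. Ionomycin might still add something, and monocytes may respond to PMA at other times or through other pathways.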